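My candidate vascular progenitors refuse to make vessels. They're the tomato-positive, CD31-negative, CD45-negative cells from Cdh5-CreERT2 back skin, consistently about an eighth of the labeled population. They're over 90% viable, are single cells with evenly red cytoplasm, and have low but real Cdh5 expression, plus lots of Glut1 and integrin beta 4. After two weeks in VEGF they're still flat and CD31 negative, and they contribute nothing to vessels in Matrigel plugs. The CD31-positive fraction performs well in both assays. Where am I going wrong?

Your assays are fine, and these are very likely perineurial cells rather than vascular progenitors. Perineurial cells form the flat barrier sheath around skin nerves, characteristically express Glut1 and integrin beta 4, and lack CD31. They express less Cdh5 than endothelium but enough to switch tomato on permanently, so the label needn't mean endothelial ancestry. Their expression profile can look progenitor-like, but they don't contribute to vessels in normal skin. Evenly red, viable singlets also argue against debris uptake or doublets.

I'd consider these identities, in order:

1. Perineurial cells would form thin red sleeves around nerve bundles, easily mistaken for vessels. They should express claudin 1 and Krt19 mRNA and lack keratin 14 and Sox10.

2. Basal keratinocytes also express Glut1 and integrin beta 4, although they explain the Cdh5 less well. You would see red cells in the epidermis or follicles, with keratin 14 and usually EpCAM, which you could use to gate them out.

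3. Schwann cells can express integrin beta 4 and a little Cdh5 too, but would be Sox10 positive, lie along axons inside the sheath, and usually look spindly in culture.

The quickest test is to look at reporter skin you already have. Cut 30 to 50 µm sections, keeping the deep dermis and subcutis where the larger nerves run, and stain for neurofilament with either Glut1 or claudin 1. Stain neighboring sections for CD31 and ERG. Inspect thick bundles in single confocal planes, since the finest branches mostly lack the sheath. A tomato-positive, Glut1-positive ring around axons, lacking both endothelial markers, would largely settle it.

Back that up with qPCR on freshly sorted cells for Cldn1, Krt19, Krt14, Sox10, Erg and Pecam1, using the CD31-positive fraction for comparison. An oil-only mouse will show whether labeling depends on tamoxifen. If the identity remains unclear, single-cell RNA sequencing of all the red cells is the next step.

Meanwhile, I'd stop the VEGF cultures and plugs, and require CD31 as well as tomato in endothelial sorts. If the sleeves are red, this driver can also delete floxed genes in the nerve barrier, which could matter for any nerve branching, leakage, pain or itch experiments. If perineurium expresses and loses your gene, calling a nerve phenotype endothelial takes a driver verified to spare the sheath.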